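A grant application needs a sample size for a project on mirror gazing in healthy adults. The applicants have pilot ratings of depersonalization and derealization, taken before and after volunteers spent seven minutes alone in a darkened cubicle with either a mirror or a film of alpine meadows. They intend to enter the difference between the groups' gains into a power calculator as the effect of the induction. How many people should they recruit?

Each gain combines background drift, b, with whatever detachment the activity causes. Mirror gazers gain b + m. Solitary, passive viewing in dim light also detaches average and high trait dissociators, so viewers gain b + v. Subtraction leaves m − v, understating m. Required sample size scales as 1/difference², so halving the difference quadruples recruitment.

To bring v toward zero, pilot a control that reads a factual article under matched conditions, and calculate power from that contrast. Reading is only lightly tested and still raises absorption, so confirm separately that readers' detachment stays flat.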